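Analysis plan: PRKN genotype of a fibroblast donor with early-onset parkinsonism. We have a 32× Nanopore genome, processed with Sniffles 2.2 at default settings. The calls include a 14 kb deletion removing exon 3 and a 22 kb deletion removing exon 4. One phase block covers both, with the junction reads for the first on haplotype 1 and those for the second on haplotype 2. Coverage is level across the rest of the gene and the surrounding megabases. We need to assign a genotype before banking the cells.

A heterozygous deletion roughly halves local read depth. For candidates over 50 kb, Sniffles 2.2 looks for this drop and rejects deletions whose central depth exceeds about 0.66 of the flanking depth. Uneven coverage can therefore remove a real call, which matters most when a recessive gene appears to have only one damaged allele.

Here both alleles are accounted for. Each haplotype carries its own exon deletion, both are too short to face that filter, and the level coverage elsewhere leaves no dosage change unexplained. We will use the default calls, with no need for relaxed filters or optical mapping.

1. We will review the junction alignments as usual and take the exact breakpoints from them.
2. We will annotate each deletion against the reference transcript and classify its effect.
3. We will record the phase block as evidence that these are separate deletions in trans, since an exon dosage assay could show them as one continuous loss.
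4. We will bank the line as compound heterozygous for deletions of exons 3 and 4.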